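How can you break something important and see nothing happen? Take the pouch in which a nematode's eggs are fertilized. Knock down a gene that helps it contract, and crawling worms may look fine. Immobilize them, and embryos get stuck. Possibly the animal's movements were doing some of the pushing.

Or take a protein gripping DNA. Remove a methyl group that it recognises, and the grip may barely loosen, probably because the complex shifts to gain energy elsewhere. The mechanisms are unrelated, but in each case something seems to take up the slack.

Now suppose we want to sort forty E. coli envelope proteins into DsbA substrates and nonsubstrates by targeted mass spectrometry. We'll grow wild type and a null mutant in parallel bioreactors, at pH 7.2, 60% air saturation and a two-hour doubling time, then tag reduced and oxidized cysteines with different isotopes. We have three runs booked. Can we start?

Notice that we take away one helper and ask only where things end up. A slower helper, given time, can get them to the same place. DsbA is our pouch gene or our methyl, and dissolved oxygen may do what crawling seems to do. With two hours per generation, even sluggish oxidation could keep pace, and we'd file real substrates under "nonsubstrate".

We know that in aerated flasks some substrates form disulfides without DsbA, so trapping underestimates their dependence. We should suspect our reactors too, however well matched they are. So beside each run, grow both strains from a light inoculum in 15 mL screw-cap tubes, completely full and tightly closed. Quench in cold TCA the instant you open them. Include OmpA among the targets, and if the mutant's is much less oxidized in the tubes, don't exclude any protein on reactor data alone.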